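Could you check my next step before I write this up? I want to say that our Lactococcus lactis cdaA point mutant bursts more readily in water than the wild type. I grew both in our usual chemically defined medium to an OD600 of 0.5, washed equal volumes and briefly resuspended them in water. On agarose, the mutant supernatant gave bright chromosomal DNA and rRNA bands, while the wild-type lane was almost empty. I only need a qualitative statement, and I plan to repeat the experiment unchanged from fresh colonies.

Go ahead and repeat it unchanged. The growth medium becomes a concern when a low-c-di-AMP mutant looks as sturdy as the wild type. Glucose-M17, heart infusion or added NaCl can leave such cells resistant to water, and the remedy then is a final culture in unsalted glucose-yeast extract broth. Your mutant already gives bright bands beside a nearly empty control, so your medium is plainly letting the defect show.

Start from separate colonies on different days, and keep the medium recipe fixed. Match the harvest densities, pellet volumes and washes. Give both strains the same brief time in water, spin them together, and load equal volumes of supernatant on one gel. Photograph the lanes at a single exposure.

If the pattern holds, write that the mutant releases more nucleic acid on hypotonic shock, indicating greater lysis. Give the full medium composition, since the finding applies to cells grown that way. Avoid quoting a fold change or claiming higher turgor, because these gels establish neither.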